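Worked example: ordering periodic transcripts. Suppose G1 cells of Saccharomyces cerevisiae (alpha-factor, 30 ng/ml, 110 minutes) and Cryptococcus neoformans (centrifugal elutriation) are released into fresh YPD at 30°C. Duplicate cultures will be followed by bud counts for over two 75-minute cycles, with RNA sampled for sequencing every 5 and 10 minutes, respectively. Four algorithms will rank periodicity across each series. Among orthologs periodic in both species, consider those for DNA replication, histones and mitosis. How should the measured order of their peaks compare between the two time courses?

The order should be the same in both time courses: DNA replication genes peak first, histone genes next, and mitotic genes last.

This sequence follows the work of the cell cycle. Replication factors are transcribed around the G1/S transition, histones during S phase as new DNA needs packaging, and mitotic regulators in G2/M. Sampling every 5 or 10 minutes gives 15 or about 7 to 8 points per cycle. That is enough to place the groups, although neighbouring replication and histone peaks may sometimes share a time point in C. neoformans.

Could using pheromone in only one species distort the comparison? Alpha-factor induces mating genes and lets cells grow while arrested, so it can produce early transients and shorten the first G1. Small elutriated cells may instead take longer to start. To change the answer, however, the arrest would have to rearrange the core transcriptional waves. It holds cells before Start, upstream of all three, and on release they pass through the usual sequence of G1, S-phase and mitotic cyclin activity. Its effects also fade largely within the first cycle, while these series cover more than two, so the second cycle displays the order after recovery.

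The synchronization methods may therefore shift the clock time of the first peaks, which alignment by bud counts accommodates. Both species should show replication, then histones, then mitosis, repeating with broader peaks as synchrony decays.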